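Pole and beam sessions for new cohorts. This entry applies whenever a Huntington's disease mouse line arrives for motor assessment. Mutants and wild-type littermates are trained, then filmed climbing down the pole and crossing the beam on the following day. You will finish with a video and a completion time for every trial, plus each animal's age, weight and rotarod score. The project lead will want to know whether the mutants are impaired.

1. Base your prediction on model, age and task, because impairment can shorten times. Despite rotarod deficits, BACHD mice aged 2 to 12 months can finish first, as can young N171-82Q mice on the pole.
2. Record slides, slips and falls beside every time, because a quick, error-filled run does not show better coordination.
3. Reanalyze controlled runs alone, reporting exclusions by genotype, because slides can flatter averages.
4. Pilot our equipment and test two-sided, because the direction differs among laboratories.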